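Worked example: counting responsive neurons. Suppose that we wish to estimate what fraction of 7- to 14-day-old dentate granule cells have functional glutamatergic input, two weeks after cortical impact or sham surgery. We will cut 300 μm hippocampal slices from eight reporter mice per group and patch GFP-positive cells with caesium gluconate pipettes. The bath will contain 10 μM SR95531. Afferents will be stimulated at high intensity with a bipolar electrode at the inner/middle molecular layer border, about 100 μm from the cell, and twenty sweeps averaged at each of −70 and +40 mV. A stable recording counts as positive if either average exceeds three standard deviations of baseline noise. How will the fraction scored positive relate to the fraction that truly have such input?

Evoked-current testing in mature granule cells relies on dendrites that reach the stimulated axons and synapses that conduct at negative potentials. Cells aged 7 to 14 days have short dendrites and sparse contacts, many containing only NMDA receptors. Recording at −70 mV alone would miss many of them, but the +40 mV sweeps relieve magnesium block and reveal these synapses, while SR95531 removes the otherwise dominant GABA-A current.

Electrode placement could also hide input, although it would have to miss every connected axon. Early contacts lie mainly in the inner molecular layer, and strong stimulation at its border, only 100 μm away, should recruit those fibres along with medial perforant axons. Some losses from slicing or missed fibres are likely, but wholesale failure is not.

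Small currents might escape detection, but these compact, high-resistance cells clamp well, and averaging twenty sweeps cuts random noise about 4.5-fold. Measuring in a fixed post-stimulus window keeps chance threshold crossings rare.

The fraction scored positive should therefore approximate the true fraction in both groups, probably falling slightly below it. It includes cells with NMDA-only input, so it should not be read as the fraction with AMPA-mediated transmission.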